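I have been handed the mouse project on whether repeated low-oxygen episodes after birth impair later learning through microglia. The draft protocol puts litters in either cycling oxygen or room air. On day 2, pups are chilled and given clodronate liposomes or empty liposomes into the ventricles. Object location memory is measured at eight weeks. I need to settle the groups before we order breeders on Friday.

What will my control pups actually experience? They get cold, a needle and particles that microglia swallow. Low oxygen might harm learning only on top of all that. Clodronate would remove the cells responding to both challenges, and I would see a convincing rescue even if low oxygen alone did nothing.

So I need eight groups: uninjected, saline, empty liposomes and clodronate, each in both atmospheres. Saline against uninjected tests the procedure, and empty liposomes against saline tests the particles.

Within each sex and treatment, I will calculate low oxygen minus room air, then put confidence intervals on the differences between those effects. I can implicate microglia in the effect of low oxygen alone if all three controls show a comparable loss that clodronate reduces. A loss only with empty liposomes points to the vehicle. A loss in both injected controls, sparing uninjected mice, points to the procedure.

The evidence that empty liposomes alter newborn microglia is slim and comes from rats. I will check extra pups about 24 hours after saline or empty liposomes, looking for a shift either way in the percentage of unbranched microglia.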